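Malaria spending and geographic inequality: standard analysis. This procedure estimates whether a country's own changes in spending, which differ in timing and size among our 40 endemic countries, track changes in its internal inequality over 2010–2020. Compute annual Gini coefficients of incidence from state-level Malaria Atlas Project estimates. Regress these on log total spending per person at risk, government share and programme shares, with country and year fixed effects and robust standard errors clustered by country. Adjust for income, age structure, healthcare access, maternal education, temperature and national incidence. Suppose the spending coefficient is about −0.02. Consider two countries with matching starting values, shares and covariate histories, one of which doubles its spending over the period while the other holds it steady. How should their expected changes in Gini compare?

I first wonder whether the year effects could swallow the spending signal. They remove whatever is common to all countries in a given year, including any shared rise in funding. That would be serious if spending moved almost in lockstep everywhere, because little variation would remain to estimate the coefficient. Here the changes differ in timing and size, which supplies the variation the model needs. Removing the common part may cost some precision, but it also stops a global trend from being credited to spending, so I see no reason to discount the estimate.

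For the two countries, the country effects drop out when I take changes, and the year effects, shares and covariates cancel when I compare those changes. Only log spending remains. Assuming natural logarithms, doubling contributes −0.02 × 0.693, or about −0.014.

I therefore expect the Gini of the country that doubles its spending to change by about 0.014 less, on the 0–1 scale, than that of the steady spender. If the steady country went from 0.400 to 0.390, the other would be expected to reach about 0.376. This is a modest relative reduction in inequality, interpreted as an association at matching national incidence, and its confidence limits are the coefficient's limits multiplied by 0.693.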